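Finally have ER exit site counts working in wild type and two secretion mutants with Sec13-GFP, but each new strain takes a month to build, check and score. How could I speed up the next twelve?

Build all twelve in parallel from one validated Sec13-GFP parent, so that you check the tag only once. Six to eight weeks for the whole set is a reasonable aim.

Assuming this is budding yeast, amplify deletion cassettes from the knockout collection with 200 to 300 bp flanks, transform them all in the same week, and check both junctions by colony PCR. Freeze two or three independent clones of each. For essential genes or existing temperature-sensitive alleles, cross the tagged parent to the mutants as one batch, then dissect tetrads or use SGA-style haploid selection if you have the markers. Keep those strains at 23 to 25°C.

Grow cultures together to mid-log phase and image them in a concanavalin A coated, glass-bottom 96-well plate with automated z-stacks. Include wild type and one established mutant on every plate, and stagger any temperature shifts so that exposure times match.

Automate scoring with Cellpose or YeaZ for cell outlines and a 3D spot detector, validated against your three existing strains and then left unchanged. About 100 cells per clone on three separate days is a good starting point.

Watch for sick or missing clones, because tagged Sec13 can interact with secretion mutations. If that happens, or a hit looks surprising, check it with another marker, such as tagged Sec16 or Sec24.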